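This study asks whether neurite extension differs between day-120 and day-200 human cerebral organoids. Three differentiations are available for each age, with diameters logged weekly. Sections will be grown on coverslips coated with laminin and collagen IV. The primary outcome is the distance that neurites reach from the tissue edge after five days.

Only attached sections yield a measurement, so the interval between cutting and plating will be fixed. Each organoid will remain whole until its target age, then be sectioned at 200 µm, rested in the incubator for 1–3 hours, and plated in that session.

We will not pre-slice the older group to limit necrosis. Sections stored in suspension can lose adhesion within days, and that handling loss would masquerade as an effect of age.

Eligibility will depend on a healthy rim. Central holes will not justify exclusion, because dead cores commonly detach and the remaining annulus can still sprout.

For each section we will record cutting time, plating time and attachment at the day-two feed. Losses will be reported by age and will prompt a review of those times before any change of coating. Support for this timing is qualitative, so a pilot will estimate attachment and set section numbers.

Distance will be measured on βIII-tubulin-positive, GFAP-negative processes to exclude astrocytes, averaged per organoid, and compared between ages with differentiation as a random effect.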